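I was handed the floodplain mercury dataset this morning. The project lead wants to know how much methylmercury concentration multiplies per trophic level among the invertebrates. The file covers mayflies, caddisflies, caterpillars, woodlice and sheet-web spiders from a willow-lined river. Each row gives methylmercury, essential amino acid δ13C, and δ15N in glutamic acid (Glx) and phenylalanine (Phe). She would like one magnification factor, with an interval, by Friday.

I need the slope of log concentration against trophic position (TP), and the spiders will probably anchor the upper end. That matters because they seem to stretch the Glx−Phe gap by just 1.9‰ or so, where other consumers manage about 7.6‰. One standard formula for every row would drop them about 0.75 of a level and probably exaggerate magnification.

I'll start with each sample's algal protein share, f, from the carbon data. Caddisflies may live on fallen leaves, so I must verify algal feeding and count litter as terrestrial. Missing f by 0.1 costs about 0.15 of a level. My baseline is then β = 3.4f − 8.4(1 − f).

The prey get TP = 1 + (gap − β)/7.64. I won't pin them to level 2, since microbial steps could really put woodlice near 3.

The spiders get TP = 2 + (gap − β − 1.89)/7.64. I keep the divisor because everything beneath them fractionates as usual.

The evidence behind 1.89 is slim, especially for web builders, so I want two checks. Within each channel (algae, live plants and litter), I'll take the spider gap minus the lowest prey's gap. That is only a noisy ceiling, since intermediate consumers contribute, but a value far under 7.6‰ would count against ordinary enrichment. I'll also see whether spiders sit roughly one level above their diet-weighted prey.

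Then I'll regress log10 methylmercury on TP and report 10 raised to the slope. For the interval, I'll resample the rows and redraw f, the measurements and the constants, using standard deviations of 1.39‰ (spider step), 0.6‰ (ordinary step), 0.9‰ (algal β) and 1.6‰ (plant β). Each run shares one draw of each constant. The spider term moves all spiders together relative to their prey, so it affects my slope.

I should also warn her that any spiders eating other spiders will still score too low.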